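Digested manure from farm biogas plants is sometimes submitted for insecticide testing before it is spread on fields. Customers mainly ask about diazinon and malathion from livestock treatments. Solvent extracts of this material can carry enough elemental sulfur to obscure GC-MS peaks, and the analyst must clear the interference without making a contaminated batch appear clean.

1. Use pure copper granules (10–40 mesh). Rejecting them because fine powder degrades these insecticides overstates the risk; anticipate losing only a tenth or slightly more in solvent.
2. Apply concentrated hydrochloric acid for activation, then remove it with ultrapure water, methanol and dichloromethane, in sequence, three times each.
3. Match the dose to the sulfur by adding half-teaspoons until blackening ceases. Hold overnight in the refrigerator, supplementing if blackening returns.
4. Measure recovery from spiked digestate extract, less native residues, and confirm that sulfur is absent, because solvent behavior may not carry over to manure.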